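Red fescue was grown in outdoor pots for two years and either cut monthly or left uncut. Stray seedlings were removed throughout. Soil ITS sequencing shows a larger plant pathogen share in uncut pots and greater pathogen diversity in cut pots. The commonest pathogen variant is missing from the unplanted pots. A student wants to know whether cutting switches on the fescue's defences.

Check the hosts of the dominant taxa and repeat the analysis without those taxa before proposing defences.

**Question 1. Why might the total say little about fescue?**

It includes parasites of any plant, so one fungus living on moss could supply most of the difference. Removing seedlings leaves moss in place. Absence from unplanted pots identifies no host, because they also differ in shade, moisture and accompanying organisms.

**Question 2. What should the student calculate?**

Divide each taxon's between-treatment difference in mean relative abundance by the guild's difference. Look up the leaders' hosts, then compare effect sizes with and without the top taxon and any specialists on other plants. Recheck diversity too, since suppressing a dominant taxon raises evenness.

**Question 3. When would defences be worth testing?**

They would be if plausible fescue pathogens carry the effect. If it disappears with a moss specialist, it is only that fungus's response. Evidence for the moss explanation is sparse, so sequence moss and fescue separately and compare the fungus's abundance with moss cover.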